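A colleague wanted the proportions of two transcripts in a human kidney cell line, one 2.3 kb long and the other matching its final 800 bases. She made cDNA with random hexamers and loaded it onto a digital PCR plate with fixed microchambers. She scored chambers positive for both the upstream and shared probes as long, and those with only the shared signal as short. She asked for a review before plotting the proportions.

The short form is probably overcounted. Hexamers turn one transcript into several cDNAs, which scatter among chambers just as they would among droplets. Remake the cDNA in a tube with SuperScript IV and a single gene-specific primer just beyond the shared amplicon, which can keep nearly 3 kb connected. Load it so that under 20% of chambers are positive.

Moving reverse transcription into the partitions suits two-region tests of synthetic RNA, but it too can mimic breakage. Outcomes vary unexplainedly among laboratories, so first test RNA of known integrity on this plate.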